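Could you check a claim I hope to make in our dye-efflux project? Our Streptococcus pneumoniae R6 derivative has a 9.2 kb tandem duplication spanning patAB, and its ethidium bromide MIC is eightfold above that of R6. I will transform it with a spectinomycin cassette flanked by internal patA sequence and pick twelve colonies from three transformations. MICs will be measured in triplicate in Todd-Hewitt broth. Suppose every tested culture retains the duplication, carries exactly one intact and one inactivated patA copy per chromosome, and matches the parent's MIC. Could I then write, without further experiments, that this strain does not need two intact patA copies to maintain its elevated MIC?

Our first worry with a tandem duplication would be its instability. It can collapse or expand by recombination, so a transformant might carry the cassette and still have two working patA copies. But we are supposing that the tested cultures retain the duplication and have exactly one intact and one inactivated copy per chromosome, which closes that loophole.

We should also ask whether the copies are equivalent. The duplication junction could put one behind a stronger promoter, and our insertions might all sit in the quieter one. That would matter if we claimed that either copy suffices, or that the duplication is irrelevant. It does not touch the proposed sentence, because a strain that keeps its MIC with one intact copy does not need two, whichever copy remains. Nor does the sentence require us to prove that PatAB causes the resistance.

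Could something else be compensating for the loss? A second mutation is conceivable in one colony, but hardly in all twelve from three transformations selected on spectinomycin. Transcription from the cassette could affect neighbouring genes, but extra PatB alone would not replace the missing half of a heterodimer. Rescue would require readthrough across most of a 9.2 kb repeat that happened to restore the parental MIC, which is too remote to warrant another construct.

That leaves the resolution of the assay. Twofold dilutions can hide a small change in susceptibility, so we would not have shown identical efflux rates. However, the elevation is eightfold, or three dilution steps, and triplicate measurements matching the parent in the same broth clearly show that it has been maintained.

Yes, given those results, we can write that this strain does not need two intact patA copies to maintain its elevated ethidium bromide MIC. We can be confident in that wording without further experiments.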